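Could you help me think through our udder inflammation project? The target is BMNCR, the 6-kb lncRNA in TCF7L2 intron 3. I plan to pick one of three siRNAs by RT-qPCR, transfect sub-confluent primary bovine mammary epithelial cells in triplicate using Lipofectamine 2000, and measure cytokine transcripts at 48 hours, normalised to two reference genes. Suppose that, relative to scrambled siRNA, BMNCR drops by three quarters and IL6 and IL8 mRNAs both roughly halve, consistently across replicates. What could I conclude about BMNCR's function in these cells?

My first thought is whether the siRNA also hits TCF7L2. Its intronic target is absent from mature TCF7L2 mRNA, and siRNAs act mainly in the cytoplasm, so substantial direct silencing is unlikely. If BMNCR itself regulates its host, that would still be a BMNCR function.

Next I consider what else touches the cells. Lipofectamine, duplex RNA and medium changes can all stress primary epithelium and raise IL6 and IL8. The scrambled wells share these exposures, so at matched doses they should not create a twofold difference, although the baseline may be mildly stimulated.

What differs is sequence. The chosen siRNA could repress an unintended transcript through its seed, or the scramble could provoke cytokines. Since IL6 and IL8 share regulators, one such effect could move both. That is my main remaining uncertainty, though nothing described points to it.

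I would read the result as evidence that BMNCR supports IL6 and IL8 mRNA expression in these cells, consistent with a pro-inflammatory role. Before stating that firmly, I would reproduce it with a second effective siRNA from your three, alongside lipid-only wells. Mechanism, cytokine secretion and behaviour during udder infection would remain open.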